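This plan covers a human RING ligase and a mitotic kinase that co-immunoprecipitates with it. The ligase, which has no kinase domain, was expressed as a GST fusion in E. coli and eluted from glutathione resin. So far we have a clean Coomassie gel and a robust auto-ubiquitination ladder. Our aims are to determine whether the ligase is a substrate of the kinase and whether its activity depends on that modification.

**Rationale.** Simply adding kinase assumes that the starting ligase carries no phosphate. Bacterial Ser/Thr kinases may already have occupied its sites and activated it, concealing the effect we seek. The evidence for this is sparse, so we will test our own preparation.

**Samples.** The primary comparison will include as-purified, mock-treated, dephosphorylated and rephosphorylated ligase. Lambda phosphatase will be applied for two hours at 30°C with 1 mM MnCl₂, at a dose where signal loss plateaus. We will remove it by repurification, because heat or EDTA could damage the zinc-binding RING. Treated ligase will then receive active or inactive kinase in kinase buffer with 0.2 mM ATP for one hour at 30°C.

**Outcomes.** We will measure the phospho-Ser/Thr to GST ratio and auto-ubiquitination at equal ligase input, excluding any ladder formed on the kinase.

**Decisions.** Loss and kinase-dependent recovery of both outcomes will support activation by phosphorylation. Loss without recovery will be inconclusive. Activity that persists after confirmed phosphate removal will count as phosphorylation-independent in vitro. Regulation in cells will require separate experiments.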